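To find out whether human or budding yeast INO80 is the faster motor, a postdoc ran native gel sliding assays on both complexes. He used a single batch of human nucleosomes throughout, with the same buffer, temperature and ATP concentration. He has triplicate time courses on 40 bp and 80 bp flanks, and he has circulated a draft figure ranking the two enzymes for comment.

Sharing one substrate looks fair, but only the human enzyme received its own histones. Vertebrate histones can badly handicap yeast INO80. Expect around a 45-fold penalty with Xenopus histones, which human ones closely resemble. A factor that large could reverse the ranking. The two flank lengths cannot expose it, as length sensing survives on frog nucleosomes even while the nucleotide-induced conformational change is masked.

The essential addition is a second substrate containing yeast H2A, H2B and H3 on the same DNA. Xenopus H4 is a validated replacement for the troublesome yeast protein. Assay each enzyme on each substrate under saturating, single-turnover conditions, for example 40 nM complex and 10 nM nucleosomes. Cool every reaction to 10°C, because the yeast pairing is nearly finished within 15 seconds at 30°C. Obtain k from y = p + (y0 − p)exp(−kt), where the remodeled fraction y rises from y0 to p.

Report all four rates and base the comparison on the matched pairs. The human enzyme's histone preference has to be measured too.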